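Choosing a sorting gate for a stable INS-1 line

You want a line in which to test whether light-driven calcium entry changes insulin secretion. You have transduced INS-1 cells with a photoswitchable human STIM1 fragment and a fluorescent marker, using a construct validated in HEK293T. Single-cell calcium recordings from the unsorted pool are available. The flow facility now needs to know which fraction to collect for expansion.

Plot each cell's calcium response against its marker brightness before choosing any gate. Collecting the brightest fraction assumes that more actuator gives at least as much calcium. When a STIM1 fragment depends on endogenous Orai, high expressers can be the weakest responders. A line grown from them could wrongly suggest that calcium entry does nothing to secretion.

1. Make sure the recordings cover all expression levels. Restore any faint or unresponsive cells that were discarded.
2. Verify that the baseline was unstimulated. Fura-2 excitation can switch on a LOV2 actuator within seconds, so take only the first ratio frame as rest. Otherwise, record with a red indicator and a near-infrared marker.
3. Compute (F − F0)/F0, where F0 is the resting signal, or use the ratio change. Read all cells at one time, initially about 100 seconds after light onset, and refine this from the traces.
4. Examine the shape of the plot and run a two-sided correlation test.
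5. Graph resting calcium against brightness as well, because an elevated F0 reduces the normalized value. Check leak separately by looking for nuclear NFAT in cells fixed in darkness.
6. If responses decline with brightness, collect a dimmer fraction that responds well, or rebuild with human Orai1 on the same transcript. Supplying the channel should make the gate much less critical. If your secretion question concerns native Orai, use the dimmer fraction.
7. For faster responses, use a Drosophila actuator with Drosophila Orai and read near 15 seconds. Do not mix human and fly components, and keep expression modest to limit dark activity.
8. Compare any rebuilt construct with the original before sorting. Bright cells should respond again, although they need not outperform dim ones.

The decline is known from a single β-cell line, so let your own INS-1 plot set the gate.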